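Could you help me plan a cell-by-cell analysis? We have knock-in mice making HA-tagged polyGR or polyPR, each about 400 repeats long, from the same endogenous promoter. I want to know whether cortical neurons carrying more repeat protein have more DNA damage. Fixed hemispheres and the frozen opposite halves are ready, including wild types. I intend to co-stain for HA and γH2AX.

Normally you would rank neurons by HA intensity, but long, endogenously driven polyPR can be expressed yet unstainable, even when tagged polyGR stains clearly. Anti-PR may fail too, so unstained neurons cannot serve as nonexpressing controls.

Establish expression in the frozen halves using RT-qPCR against sequence both knock-ins share and a PR sandwich immunoassay on lysate denatured in 2% SDS, with wild-type and polyGR controls. Pilot both stains. Correlate damage with intensity only where staining exceeds wild type. Otherwise, compare γH2AX by genotype and leave per-cell polyPR burden unknown.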